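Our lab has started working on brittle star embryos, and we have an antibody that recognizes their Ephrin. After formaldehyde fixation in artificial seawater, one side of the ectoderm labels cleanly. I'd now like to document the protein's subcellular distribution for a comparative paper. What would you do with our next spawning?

Fix some for 20 minutes in PEM fixative, initially trying 4% formaldehyde with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ (pH 6.8). Remove the seawater first and use at least 20 volumes.

In urchins, this preserves the basal cytonemes bearing most Ephrin signal. Standard formaldehyde or methanol loses those projections yet leaves clean tissue staining like yours.

That evidence comes from a single species, so compare both fixatives on your embryos using phalloidin. Then look for Ephrin along actin threads, imaging at least 15 µm below the ectoderm.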